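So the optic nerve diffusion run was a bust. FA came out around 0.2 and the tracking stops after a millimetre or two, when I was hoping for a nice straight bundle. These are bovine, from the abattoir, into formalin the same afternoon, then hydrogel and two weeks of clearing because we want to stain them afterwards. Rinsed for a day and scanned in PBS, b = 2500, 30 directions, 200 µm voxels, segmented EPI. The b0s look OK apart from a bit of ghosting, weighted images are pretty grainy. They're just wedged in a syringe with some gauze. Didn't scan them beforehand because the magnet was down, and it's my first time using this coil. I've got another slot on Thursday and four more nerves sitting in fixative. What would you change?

Scan the remaining nerves before clearing them. Anisotropy comes mostly from axon membranes and myelin, which clearing removes, so low FA is expected even with the bundle intact. Diffusivity also rises towards that of free water, leaving only a few percent of the signal at b = 2500. That would explain your decent b0s and grainy weighted images.

Move two nerves into plenty of PBS today, keep them cold and change it daily, because leftover formalin shortens T2. Aim for at least three days, and keep the other two in reserve. On Thursday, let them reach room temperature, tie them loosely to a plastic splint and mount them without bubbles in Fluorinert or Fomblin. PBS will do, but its bright signal makes ghosts more troublesome. Skip the gauze, which traps air.

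Keep 30 directions, add five b0s and use the shortest TE available. Fixed nerve diffuses slowly, so b = 2500 is workable, and 4000 is better if signal allows. Going to 300 µm gives you over three times the voxel volume with plenty of voxels across the nerve.

Before the long run, tune, shim, calibrate the transmit power and spend ten minutes measuring diffusion along and across an uncleared nerve, with a cleared one and a PBS tube alongside. Use b = 1000 so that all three retain signal. If only the uncleared nerve is strongly directional, clearing was the problem. If everything is noisy, suspect the coil setup and try a familiar coil. The PBS should give about 0.002 mm²/s in every direction. If it doesn't, or ghosts overlap the nerves, redo the EPI ghost correction or fall back on conventional spin-echo diffusion with 12 directions.

Should the uncleared nerve still look poor with good signal, check a section for autolysis, and collect the next batch on ice with the sheath slit before fixing. Otherwise, clear and stain after scanning, leaving a suture at one end to match orientation.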